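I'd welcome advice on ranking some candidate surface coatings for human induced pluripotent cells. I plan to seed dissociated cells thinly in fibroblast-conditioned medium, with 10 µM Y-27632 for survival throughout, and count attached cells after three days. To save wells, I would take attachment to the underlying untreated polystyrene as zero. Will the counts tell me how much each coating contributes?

A quick ranking could credit coatings for attachment that needs no coating. In your conditions, at about 10,000 cells/cm², H1 embryonic stem cells stick to untreated polystyrene and self-renew mostly apart. Whether induced pluripotent cells do likewise is an open question, so measure your baseline. Seed bare and Matrigel-coated wells at that density, both with continuous inhibitor. Count attached cells on days 1 and 3, then score separation and Oct3/4. If even Matrigel gives poor growth, troubleshoot and repeat. Otherwise, judge each coating against the measured count on bare plastic.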